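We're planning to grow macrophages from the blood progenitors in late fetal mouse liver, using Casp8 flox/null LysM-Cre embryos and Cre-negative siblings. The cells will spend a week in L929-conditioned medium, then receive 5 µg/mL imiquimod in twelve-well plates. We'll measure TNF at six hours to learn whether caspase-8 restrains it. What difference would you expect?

You will only assay cells that have grown through the loss of something important. Such a requirement filters a population for exceptions. Slow-growing mycobacteria illustrate this: mutants lacking the essential ESX-5 secretion system are recovered when a separate defect, a leaky outer membrane, lets them live.

Your exceptions would be simpler, namely cells in which Cre never acted. If a single excision kills early progenitors, these could supply most of the culture. I'd suspect little difference in TNF, which you might misread as caspase-8 having no role, although deleted marrow macrophages make more.

For marrow, Casp8 flox/flox LysM-Cre donors with 100 ng/mL recombinant M-CSF can yield deficient cells with necroptosis left intact, whereas your combination can fail. Delayed loss is the likely but untested explanation. The record across labs is uneven, and fetal liver is an extension, so pilot that genotype and medium together against Cre-negative flox/flox siblings. Interpret TNF only once PCR and immunoblot show deletion in the differentiated cells.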